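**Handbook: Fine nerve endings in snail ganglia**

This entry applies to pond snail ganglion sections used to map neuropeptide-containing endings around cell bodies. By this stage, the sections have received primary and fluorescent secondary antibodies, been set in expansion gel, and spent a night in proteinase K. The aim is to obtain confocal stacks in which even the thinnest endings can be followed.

1. Rinse thoroughly in PBS, because leftover protease would attack fresh antibodies.
2. Reapply the primary at its original concentration and duration, since epitopes may survive digestion.
3. Wash and reapply the secondary, which may also bind retained primary fragments. Allow at least four extra days altogether.
4. Wash, and only then expand. Going directly to water dilutes already depleted fluorescence and can hide thin endings.
5. Check each new antibody against once-stained and never-primary gels, because the evidence for brighter signal is qualitative and comes from bee brain.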